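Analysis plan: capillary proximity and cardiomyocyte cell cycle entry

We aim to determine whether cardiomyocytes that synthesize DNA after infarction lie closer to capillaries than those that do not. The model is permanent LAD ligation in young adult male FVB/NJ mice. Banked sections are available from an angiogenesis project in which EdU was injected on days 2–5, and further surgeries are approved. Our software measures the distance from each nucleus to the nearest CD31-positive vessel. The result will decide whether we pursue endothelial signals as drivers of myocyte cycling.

The conventional analysis would measure distances in the banked sections, but their labeling ended before the main myocyte response. Cardiomyocyte DNA synthesis in this model peaks at approximately days 12–15. Because EdU acts briefly, first-week dosing marks about a tenth as many nuclei or fewer. Those few could be outnumbered by misidentified endothelial nuclei, producing a false association with vessels.

**Labeling.** The primary analysis will use new mice given 200 µg EdU intraperitoneally once daily on days 12–15, with hearts collected on day 17. Since support for this timing is limited, smaller groups will cover days 8–11 and 16–19 with an identical dose and harvest delay.

**Staining.** Five sections will be taken 500 µm apart, beginning at the ligature. A Tnnt2 intronic RNAscope probe with 20 probe pairs will identify myocyte nuclei, followed by EdU development and CD31 staining.

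**Quality checks.** Each zone's labeling index will be 100 × double-positive nuclei / all probe-positive nuclei. We anticipate around 0.5% at the border and 2% among myocytes surviving inside the infarct. Interstitial labeling must be present, and remote and sham myocytes should be almost unlabeled.

**Sampling.** Relative counting error for k positives is about 1/√k. Obtaining 25 positives, or 20% error, requires roughly 5,500 border or 1,300 infarct nuclei. We will aim for this in each heart, adding sections as necessary.

**Distance comparison.** Within each mouse and zone, we will subtract the median vessel distance of unlabeled myocyte nuclei from that of labeled ones. We will report the mean difference across mice with its 95% confidence interval. Zones will remain separate because both labeling and vessel density differ between them.

**Decision.** Consistently shorter distances will justify the endothelial follow-up. Too few positives will count as inconclusive. Any association will concern DNA synthesis only, since EdU does not show that new myocytes formed.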